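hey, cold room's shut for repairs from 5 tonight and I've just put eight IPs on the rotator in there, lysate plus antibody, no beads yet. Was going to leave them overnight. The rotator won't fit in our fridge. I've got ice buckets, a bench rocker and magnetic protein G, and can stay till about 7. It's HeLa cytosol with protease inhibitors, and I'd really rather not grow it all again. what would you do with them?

I'd move them to the fridge before 5, leave them standing overnight and add the beads tomorrow. Antibody and antigen are both in solution, so they bind fine without rotation. The mixing mainly matters once there are beads to keep suspended.

Give each tube a few gentle inversions and a quick spin, then stand them on ice in the fridge, or in a rack away from the back wall so they can't freeze. Grab your beads, buffers and the rotator before the cold room shuts. No need to stay late.

Tomorrow, if anything looks cloudy, spin all eight cold for 5 minutes at top speed and move the supernatants to fresh tubes. Add about 25 µL of washed protein G slurry each, lay the tightly capped tubes in ice and put the bucket on the rocker for 1 to 2 hours. Check that the beads actually move, and invert by hand every 10 minutes or so if they settle. Then do three or four cold washes and elute as usual, switching to fresh tubes at the last wash to cut background.

I'd only finish tonight if you know your target degrades or the complex falls apart overnight. In that case, add beads by 5, rock on ice until 6, wash, elute in sample buffer and freeze, and you should be out by 7.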